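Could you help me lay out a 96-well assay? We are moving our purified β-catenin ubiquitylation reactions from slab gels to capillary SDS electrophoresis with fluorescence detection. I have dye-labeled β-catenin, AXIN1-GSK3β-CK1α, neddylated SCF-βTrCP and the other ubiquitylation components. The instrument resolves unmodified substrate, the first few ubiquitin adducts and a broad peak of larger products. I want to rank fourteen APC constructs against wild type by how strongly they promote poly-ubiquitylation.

Plan to inhibit GSK3 partially in every comparison well. APC speeds up phosphorylation, but concentrated, fully active AXIN1-kinase complex sends plenty of β-catenin to the ligase unaided. If half is converted without APC, no construct can exceed twofold stimulation, whatever the detector. A partial block hurts the APC-free reaction most, and can widen the difference to roughly sixfold.

1. Mix 1 µM phosphatase-treated labeled β-catenin, 150 nM AXIN1-kinase complex, 200 nM APC or buffer, 100 nM neddylated SCF-βTrCP, E1, UBCH5 and ubiquitin. Always add inhibitor before starting with 5 mM ATP.
2. On a pilot plate, test wild type and buffer across 0 to 20 µM CHIR-99021, keeping DMSO constant. Quench at 15, 30 and 60 minutes.
3. Calculate f as poly-ubiquitylated peak area divided by total β-catenin area. Start counting just above the di-ubiquitylated peak, because APC produces shorter chains on more molecules. Avoid a ubiquitin label, which also reports free chains and modified APC.
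4. Pick the dose and time with the highest f(wild type)/f(no APC), provided the denominator is measurable and substrate remains. Expect something near 5 µM and 30 minutes. That optimum has limited support, so trust your pilot, and omit the drug if the DMSO wells already separate widely.
5. Run all constructs and both references under that one condition in three independent experiments. Report [f(variant) − f(no APC)]/[f(wild type) − f(no APC)].
6. For negative controls, use kinase-dead GSK3β or leave out the AXIN1-kinase complex. CHIR-99021 competes with ATP, so low-micromolar doses will not stop this reaction. Retitrate whenever ATP or kinase levels change.
7. Confirm the order at 60 minutes, and check by phosphodegron immunoblot that phosphorylation follows the same pattern.

Expect your fourteen constructs to fall into tiers. One that matches wild type could still fail in cells, where additional factors matter.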